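A biochemist would naturally assume that a mutation which stops two proteins pairing also makes an inert control peptide. Yet when tethered to its target, that peptide can still inhibit fully, probably because proximity compensates for weak binding.

Movement researchers likewise measure unconscious learning by telling people to stop aiming deliberately on certain reaches. Some aiming probably continues and inflates the estimate. Each field risks accepting a weakened influence as an absent one.

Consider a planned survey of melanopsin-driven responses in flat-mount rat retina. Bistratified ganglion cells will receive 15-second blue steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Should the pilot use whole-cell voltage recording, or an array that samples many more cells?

Here too an unverified zero lets leftover activity be credited to something else. The antagonists stand where the mutation and the instruction stood, and surviving cone signals could be scored as melanopsin responses.

In mouse, this mixture can spare some OFF signaling, probably through GluK1 kainate receptors, giving sustained hyperpolarization and sometimes offset bursts. Laboratories disagree, and in rat it is only a suspicion. Choose voltage recording, since population spikes may conceal it. Compare the final five seconds of each step with baseline, before and after adding the GluK1 antagonist ACET at 1 μM. Leakage should largely disappear, whereas a slow melanopsin depolarization should survive. If leakage is present, include ACET throughout the survey.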